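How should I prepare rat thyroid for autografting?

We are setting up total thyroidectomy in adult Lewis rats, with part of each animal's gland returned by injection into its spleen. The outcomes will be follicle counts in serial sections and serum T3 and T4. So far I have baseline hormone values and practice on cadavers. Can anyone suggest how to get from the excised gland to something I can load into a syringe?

The usual approach is to mince to 0.2–0.3 mm for oxygen diffusion, but that may leave little undamaged tissue. In the mouse spleen, blood supply returns in about two days, and 0.2 mm thyroid pieces tend to be lost while 0.5–0.7 mm pieces survive. Surface injury is a plausible, unproven reason. A piece of width d, damaged to depth t, keeps about (1 − 2t/d)³ of its volume intact. With t assumed to be 0.05 mm, that is 30% at 0.3 mm and 63% at 0.7 mm.

For mice, this means using about 0.7 mm through a 20G needle, since soft tissue deforms through the slightly narrower bore. Even there, support is limited and findings differ among labs, so establish the size for rats yourself.

First find the largest piece you can inject without troublesome bleeding. Compare it with several smaller sizes at equal total mass, using the same needle where possible. At four weeks, count follicles every 50–75 µm, inspect for colloid and necrosis, and measure hormones. Choose the largest safe size that stays healthy.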